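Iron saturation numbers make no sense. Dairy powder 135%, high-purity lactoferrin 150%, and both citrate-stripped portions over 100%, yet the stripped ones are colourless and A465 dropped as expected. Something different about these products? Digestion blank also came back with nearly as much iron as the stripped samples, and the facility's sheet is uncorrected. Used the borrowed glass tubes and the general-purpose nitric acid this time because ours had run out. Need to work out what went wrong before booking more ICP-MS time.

The blank points to iron contamination, most likely from the general-purpose nitric acid, with the borrowed glass next. Your products are probably fine, and the colour and A465 both indicate that stripping worked.

- Subtract the blank from each digest, allowing for dilution, and recalculate using about 1.4 µg iron per mg lactoferrin as full saturation. Use actual lactoferrin content rather than powder weight. Native material is typically around 10 to 20% and stripped below 5%. Treat the results as rough, especially for the stripped portions, because contamination can vary between tubes.
- To find the source, run mock digests of the suspect acid and trace-metal acid, each in borrowed glass and clean polypropylene. Test with ferrozine after adjusting to pH 4 to 5 and adding ascorbate. If all four are high, check your water and test reagents. If none is, ask about the facility's diluent and calibration blank.
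- Repeat with trace-metal acid, ultrapure water and digestion-rated plastic tubes soaked overnight in 10% clean nitric acid and rinsed. Include three blanks, an iron spike and your final dialysis buffer. If you're short of time, skip the source hunt and replace both acid and tubes.

Book the ICP-MS once you have clean supplies, and ask the facility to run the blanks first. Meanwhile, A465 relative to a fully iron-loaded portion at the same protein concentration gives a working estimate of saturation.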